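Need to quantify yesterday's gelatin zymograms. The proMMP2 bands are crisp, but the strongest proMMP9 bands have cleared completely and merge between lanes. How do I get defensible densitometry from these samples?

You will need to rerun the samples at lower loading for proMMP9. Once the gelatin has cleared completely, extra enzyme adds little signal, and no exposure setting or software can recover the difference. Yesterday's proMMP2 bands may be usable if a dilution series under the same conditions confirms that they are in the linear range.

1. Run a pilot with twofold dilutions of your strongest sample, down to about 1:128, alongside your weakest sample. Use fresh aliquots in nonreducing sample buffer, without heating.
2. Choose a loading at which signal is proportional to input and the bands retain some blue. Keep the development time unchanged if possible. If you must shorten it, try 4 to 6 hours at 37°C. Expect to need separate loadings for MMP9 and MMP2.
3. Load equal protein for tissue extracts, or volumes normalized to cell number for conditioned medium. Leave empty lanes beside strong samples, and spread the experimental groups across gels.
4. Put a short dilution series of pooled sample or recombinant proMMP9 on every gel. Develop, stain and destain the gels together, and run each sample at least twice.
5. Scan in transmission mode as 16-bit TIFFs with automatic adjustments off. In Fiji, invert the image, measure integrated band intensity and subtract local background in the same way for every lane.
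6. Interpolate from that gel's standards and correct for dilution. Rerun anything outside the range, and average technical repeats before doing statistics.

If the samples span too wide a range for one loading, run each at two dilutions or use an MMP9 ELISA. If no sample remains, report the cleared bands as above the quantifiable range, without fold changes.

Describe the results as relative proMMP9 and proMMP2 levels. Zymography activates the proenzymes and separates them from TIMPs, so it does not measure net activity in the original sample.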